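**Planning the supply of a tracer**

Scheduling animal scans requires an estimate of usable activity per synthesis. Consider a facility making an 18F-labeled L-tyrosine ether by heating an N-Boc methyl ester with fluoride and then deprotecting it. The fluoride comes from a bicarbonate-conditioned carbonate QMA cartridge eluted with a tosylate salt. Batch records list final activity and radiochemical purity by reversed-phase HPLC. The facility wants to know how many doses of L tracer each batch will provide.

The calculation needs enantiomeric excess (ee), because ordinary radiochemical purity counts both mirror images together. Using chiral HPLC verified with a racemate, obtain ee = 100 × (S − R)/(S + R), where S is the L peak area. Multiply product activity by (100 + ee)/200, allow for decay, and divide by the activity per dose.

For this route, expect only a little over half of the product to be L. The D form also contributes to images, so the batch cannot supply L doses without chiral separation. The cause is alpha proton removal during heating. Tosylate carries basic anions off the resin and offers little advantage over hydroxide. Bicarbonate conditioning increases eluate basicity and should be replaced by a plain water rinse.

The largest gain comes from changing the precursor. An N-Boc tert-butyl ester loses considerably less ee, while an N-trityl tert-butyl ester can lose practically none, even with hydroxide. This ordering is provisional, since substrate and conditions also matter. Adopt the trityl precursor, measure its yield and its ee before and after labeling, and schedule from those values.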